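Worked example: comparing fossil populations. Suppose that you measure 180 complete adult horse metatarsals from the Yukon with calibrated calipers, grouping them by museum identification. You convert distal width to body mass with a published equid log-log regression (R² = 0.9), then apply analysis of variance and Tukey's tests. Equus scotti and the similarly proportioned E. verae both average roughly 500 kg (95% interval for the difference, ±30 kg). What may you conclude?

I start with the living horse, whose weight is reflected in the width of its weight-bearing joints. Burial and collection then select among the bones. Juveniles or abraded ends could lower a mean, but these are complete adult specimens, and I see no reason for preservation to favour different sizes in the two species.

Next each bone gets a museum label, and here it could enter the wrong group. Mixing would pull the means together, but hiding a true 60 kg gap by halving it would take about a quarter of each group being swapped. Nothing given suggests that, and sorting by size would tend to exaggerate a difference. I would still describe the groups as museum-assigned.

The calipers lose very little, but the regression leaves behind everything about build that width doesn't capture. An R² of 0.9 allows appreciable error in absolute mass. To conceal a difference, though, the equation would have to err differently for the two species. With similar proportions and similar widths, they should share most of that bias, so it largely cancels in the comparison.

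I conclude that the sampled E. scotti and E. verae had similar average estimated masses, roughly 500 kg, with any mean difference probably within about 30 kg, or 6%. That interval supports similarity more strongly than a nonsignificant Tukey test alone would. It omits calibration error, so the 500 kg figure is less certain than the comparison, and similar size doesn't establish that they were one species.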